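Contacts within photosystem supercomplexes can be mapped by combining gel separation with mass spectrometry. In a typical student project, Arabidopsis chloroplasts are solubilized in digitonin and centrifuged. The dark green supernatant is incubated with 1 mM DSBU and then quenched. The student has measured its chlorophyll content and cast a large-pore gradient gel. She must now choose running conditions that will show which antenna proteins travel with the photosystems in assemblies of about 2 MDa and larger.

Ordinary blue native electrophoresis suits this sample. The deciding consideration is the order of the treatments. When DSBU is applied to intact chloroplasts, they become hard to dissolve in mild detergents, and recovering the largest assemblies calls for 1% SDS extraction and a cathode buffer containing 0.1% SDS in place of dye. Here the reagent was added to a cleared extract. The complexes were in solution before any links formed, so cross-linking cannot have hindered their release. SDS would bring no extraction benefit and would strip away subunits that happened to remain unlinked.

The student should therefore keep the sample in digitonin, add the usual Coomassie loading solution, and run the gel in the cold with standard blue cathode buffer. She then cuts the lane into equal slices, digests them, and plots each protein's iBAQ intensity along the lane. Antenna proteins that peak with known core subunits are candidate members of a supercomplex. Interprotein cross-links strengthen such assignments, although failure to find a link does not rule out contact.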